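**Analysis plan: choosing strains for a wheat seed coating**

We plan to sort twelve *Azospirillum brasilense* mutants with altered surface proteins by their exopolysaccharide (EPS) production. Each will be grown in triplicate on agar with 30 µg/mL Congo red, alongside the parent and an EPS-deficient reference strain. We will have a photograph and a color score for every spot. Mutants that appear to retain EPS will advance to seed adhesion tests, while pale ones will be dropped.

Selecting on color alone could discard a good EPS producer that merely tolerates the dye badly. The known example is *Myxococcus xanthus* ΔmrtX, which is inhibited more than its parent by 20–30 µg/mL Congo red yet has no EPS defect by calcofluor white or trypan blue staining. We cannot assume the same of *Azospirillum*, so the screen will check for it.

First, we will add plates of our standard medium with 50 µg/mL calcofluor white, with 20 µg/mL trypan blue and without dye. These starting doses come from *M. xanthus*. All plates will receive 20 µL spots at equal cell density and be incubated together under our normal conditions.

Second, and most importantly, we will compare each strain's growth on each dye with its own growth on plain medium. Only spots with comparable growth will be scored.

Third, we will judge those spots qualitatively against the parent and the deficient reference, using ultraviolet fluorescence for calcofluor white and color for trypan blue.

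Fourth, Congo red scores will require a survival test. We will spot 10 µL of tenfold dilutions from replicate cultures with and without 30 µg/mL dye, divide the count on dye by the plain count, and compare colony sizes. If the parent or a mutant is inhibited beyond the variation among replicates, that comparison will rest on the other stains.

Is changing stains certain to work? No. The substitutes are workable in *M. xanthus*, but even there they are not proven gentler or more accurate. Our plain plates will reveal inhibition, and our controls will show whether each dye distinguishes EPS in this species. If a dye inhibits growth, we will try reducing it first, which may cost contrast.

We will drop only mutants that grow normally and still stain weakly. All others will advance, with EPS marked as undetermined for any that could not be scored.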